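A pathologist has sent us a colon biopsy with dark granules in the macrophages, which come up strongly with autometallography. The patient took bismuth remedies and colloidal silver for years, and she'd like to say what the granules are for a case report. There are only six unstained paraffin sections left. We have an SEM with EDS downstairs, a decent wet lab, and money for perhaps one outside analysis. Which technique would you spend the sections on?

I'd use your SEM with EDS, which should need only one or two sections. It can identify individual granules, whereas autometallography amplifies both silver and bismuth deposits. Don't analyse the developed slide, because the stain itself adds silver.

Dewax one section, leave it unstained, photograph the granules by light microscopy, and carbon coat it or use low vacuum. A carbon mount is best, but glass will do if you collect a background spectrum. Find bright particles by backscatter at 20 to 25 kV, then take spectra from 10 to 20 granules in several macrophages, plus adjacent tissue.

Look for silver at 2.98 keV and bismuth at 2.42 keV. The latter overlaps sulfur and lead, so confirm it with the 10.84 keV line. Check for selenium and sulfur too, as both commonly accompany silver. Both metals may be present, and EDS supports reporting the elements rather than a specific compound.

If nothing is bright or the spectra are equivocal, spend the outside analysis on LA-ICP-MS of one section, which is far more sensitive but gives only candidates for the metal in the granules. If it shows silver, pretreat another section with potassium cyanide, following your cyanide safety procedures, and repeat the stain. Cyanide removes silver, so lost staining supports silver, while persistence points to bismuth or mercury. The visible pigment could also be melanosis coli or haemosiderin with only trace metal alongside, so use one section for PAS or Perls if needed.

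Keep two in reserve if you can, and skip chemical extraction tests if EDS is clear, as they consume sections for weaker evidence.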